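Chemical extraction is supposed to reveal how much new material forms as crushed rock weathers. Researchers extract the weathered sample and subtract the yield from fresh rock. Yet fresh rock can yield more, probably because crushing creates reactive surfaces that later wear away. Real products disappear in the subtraction.

Pharmacologists face something similar with CLR03, an inactive stand-in for the compound CLR01. In serum-free fibroblasts it reduces viability at doses where CLR01 doesn't, for unknown reasons, making true inhibition look feeble by comparison. Each field has a blank that imitates the effect being sought.

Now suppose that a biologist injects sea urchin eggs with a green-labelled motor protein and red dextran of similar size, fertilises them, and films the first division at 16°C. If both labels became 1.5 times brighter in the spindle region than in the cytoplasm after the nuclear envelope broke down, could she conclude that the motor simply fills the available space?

Her inference rests on one blank, and matching an active blank can conceal a real effect. Dextran is her fresh rock: if it concentrates around the spindle, a motor that also concentrates will look passive.

In embryos of the worm C. elegans, dextran does just that, with similar timing across sizes, while polyethylene glycol (PEG) and free fluorescent proteins do not. The reason is unknown and urchins may differ, so her question remains open. She should change polymer before changing size, starting with nonreactive rhodamine-PEG and testing free green fluorescent protein in separate eggs. If both settle near the cytoplasmic level while dextran rises, she should drop dextran as the baseline and measure the motor against PEG.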